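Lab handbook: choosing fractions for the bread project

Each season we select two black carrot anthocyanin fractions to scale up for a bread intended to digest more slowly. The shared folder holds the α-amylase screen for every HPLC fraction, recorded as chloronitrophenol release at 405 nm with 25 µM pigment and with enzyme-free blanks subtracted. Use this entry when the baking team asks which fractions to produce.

1. Keep apparently inactive fractions. Even purified black carrot pigments can inflate the 405 nm signal, hiding inhibition despite blank subtraction.
2. Retest them by calorimetry, because labs report mixed results. Inject enzyme once (5 nM final) into 1 mM substrate at 37 °C, with and without 100 µM pigment, and record to completion.
3. Calculate rate = starting substrate concentration × baseline-corrected power/total heat, which color cannot distort.
4. Repeat at 25 µM to exclude dose effects. If only heat reveals inhibition, choose fractions by calorimetry.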